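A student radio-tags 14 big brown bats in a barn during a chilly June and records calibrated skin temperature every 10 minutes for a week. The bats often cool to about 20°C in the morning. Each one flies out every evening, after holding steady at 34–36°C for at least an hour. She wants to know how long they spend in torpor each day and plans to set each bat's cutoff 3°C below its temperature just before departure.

**When would her plan miss torpor?**
It would miss torpor if bats stayed cold for days or left with cool skin. Their reference temperatures, and hence their cutoffs, would be too low, and an upper percentile of all readings would be worth using instead.

**Does that apply in this barn?**
It does not. Every departure follows a steady hour at 34–36°C, so the reference describes a warm bat.

**How should she proceed?**
She should follow her plan, subtracting 3°C from each bat's pre-emergence temperature and totaling the daily time in bouts below that value.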